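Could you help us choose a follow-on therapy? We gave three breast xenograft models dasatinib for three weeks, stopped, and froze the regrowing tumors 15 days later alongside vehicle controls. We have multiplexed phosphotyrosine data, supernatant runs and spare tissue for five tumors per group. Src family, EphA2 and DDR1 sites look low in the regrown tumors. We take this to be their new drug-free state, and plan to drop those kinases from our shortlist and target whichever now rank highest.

Profiles like yours are shaped by the preceding weeks of treatment. Dasatinib can leave its targets and their substrates underphosphorylated for one to three weeks after dosing, even during regrowth. Day 15 is inside that window, so you cannot assume a settled state, and other kinases may rank highest merely because these fell.

First, correct loading with supernatant channel medians. Centering on phosphopeptides could turn unchanged sites into apparent gains.

Next, calculate log2(regrown intensity / mean vehicle intensity) within models, and test across them with Benjamini–Hochberg correction. If tensin, CDCP1 and protein kinase C delta fall consistently too, label the whole group a probable dasatinib footprint, after checking size, protein abundance and immune content.

Then nominate new targets from sites that actually exceed vehicle. Keep the suppressed kinases on your shortlist, since these data neither establish nor exclude dependence on them.

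Finally, test candidates alongside a dasatinib rechallenge. Little is known about when or why the footprint fades, so assay drug in your spare tissue and include later collections.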